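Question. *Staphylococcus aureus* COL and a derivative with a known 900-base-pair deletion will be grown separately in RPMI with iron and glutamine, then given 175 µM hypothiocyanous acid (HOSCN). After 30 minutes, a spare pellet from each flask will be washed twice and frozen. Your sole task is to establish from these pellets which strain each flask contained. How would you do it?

Model answer. Leftover oxidant might be feared to damage assay enzymes, but the washes remove it.

The exposure resembles those in which a lean medium is trusted to make a stressor effective, although composition predicts this poorly. For unknown reasons, COL is stalled for an hour or two by 135–250 µM HOSCN in LB, but hardly at all in supplemented RPMI. These cultures may well keep growing.

That can mislead only when the answer depends on the cells' response. The deletion is present or absent whether or not growth pauses, so ordinary genotyping suffices. Lyse the pellets with lysostaphin, purify the DNA, and run PCR with primers flanking the deletion, alongside known-strain and no-template controls. The derivative's product will be 900 base pairs shorter. The RPMI pellets serve as they are.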